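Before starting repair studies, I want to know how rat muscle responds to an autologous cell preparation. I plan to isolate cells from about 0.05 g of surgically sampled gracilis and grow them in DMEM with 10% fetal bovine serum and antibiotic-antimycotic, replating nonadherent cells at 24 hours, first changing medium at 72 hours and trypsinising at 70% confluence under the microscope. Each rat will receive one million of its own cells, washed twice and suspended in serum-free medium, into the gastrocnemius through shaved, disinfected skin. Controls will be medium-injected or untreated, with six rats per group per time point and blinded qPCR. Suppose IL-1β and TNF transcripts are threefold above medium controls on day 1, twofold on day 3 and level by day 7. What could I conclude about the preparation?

The obvious reading is that the preparation causes a modest, short-lived inflammatory response beyond that of the needle and fluid, which the medium controls share.

Could bacteria or yeast from the biopsy or culture be responsible instead? They would have to persist unnoticed in several separately grown cultures and reach the muscle in meaningful numbers. Expanding 0.05 g of tissue to a million cells takes many days in rich medium, including a stretch of up to 72 hours without a change. Susceptible organisms would be suppressed by the antibiotic-antimycotic, while resistant ones would ordinarily cloud the medium or be obvious when I check confluence. Two washes then dilute anything free in the medium by roughly a hundredfold or more, and skin organisms carried in by the needle would affect controls equally. With healthy-looking cultures, contamination is too unlikely to explain the difference.

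The first reading holds. My preparation raises IL-1β and TNF transcripts about threefold over injection alone, and this excess is fading by day 3 and undetectable by day 7.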